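A blank that lacks the carrier as well as its contents cannot say which produced a response. Consider measuring a tagged protein inside delivery particles by the light it generates. Buffer reads almost nothing, but particles with no tag can give signal, possibly because their own proteins weakly activate the detection enzyme. For a scarce protein, this may be the entire reading. In general, the weaker the specific effect, the more it matters that the blank includes the carrier.

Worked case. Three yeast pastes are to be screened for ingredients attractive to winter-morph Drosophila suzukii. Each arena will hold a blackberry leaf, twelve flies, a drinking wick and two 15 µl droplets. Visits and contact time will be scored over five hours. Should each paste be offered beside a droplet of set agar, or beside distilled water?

Each bait is both contents and carrier, so the response may contain a share that owes nothing to yeast. The ingredients correspond to the tag, the persistent droplet to the particle, and water to the buffer. Judged against water, even a paste with unattractive ingredients could pass the screen.

Agar is the better choice. Although it offers no food, these flies visit and remain on it far more than on water, sometimes about as much as on real bait. Prepare it from agar and water alone, choosing in a fly-free pilot a concentration at which 15 µl stays raised for five hours. Pair every paste directly with it, and run agar against water to measure the response to the blank.

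Unlike particle background, this response cannot be measured separately and subtracted, because agar receives far fewer visits beside food than beside water. Keep the pairings apart, and calculate each paste-to-agar ratio from droplets that shared an arena.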